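**Protein facility guidance: planning control reactions**

A component labelled inactive has often only been weakened, and what remains may be enough to do the job.

Mouse geneticists encounter this with gene traps, insertions that interrupt a gene's message. A trap can badly disturb one retinal cell type yet spare another that a true deletion affects. Some working message probably survives, making the spared cells look as though they never needed the gene.

Fly researchers use a drug-stabilised repressor to postpone gene knockdown until adulthood. At 25°C the repression is incomplete, so flies can emerge already impaired, and developmental damage passes for rapid adult decline. Both mistakes begin with counting a partial shutdown as a complete one.

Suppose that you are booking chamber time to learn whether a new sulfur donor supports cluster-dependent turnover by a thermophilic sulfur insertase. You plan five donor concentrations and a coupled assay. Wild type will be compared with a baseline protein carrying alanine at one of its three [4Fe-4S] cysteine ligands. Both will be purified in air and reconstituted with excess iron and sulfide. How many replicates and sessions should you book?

The count depends on your baseline, which assumes that one small change gives zero. Any surviving function will raise it and shrink the contrast. Your substitution corresponds to the trap or the repressor, and product formation to the process that carries on regardless.

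In at least one such enzyme, a reconstituted single variant can have nearly normal absorbance and about two-thirds of normal activity. Subtracting it would discard most of the real signal and suggest that the donor works largely without a cluster. Replication cannot correct that. Unlike in the animal examples, a preparation step probably restores the function, by filling the weakened site, so when you measure also matters.

Make the pairwise double variants and the triple before booking. Reserve one spectrometer session straight after purification, with matched air exposure, to compare A410/A280 with wild type. Reserve another after identical reconstitution and desalting. Check folding, and pilot the assay at equal protein amounts, looking for progressive loss. Use the pilot's scatter to choose enough replicates to resolve a 30% decrease, and adopt the triple as your baseline once its activity proves negligible.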